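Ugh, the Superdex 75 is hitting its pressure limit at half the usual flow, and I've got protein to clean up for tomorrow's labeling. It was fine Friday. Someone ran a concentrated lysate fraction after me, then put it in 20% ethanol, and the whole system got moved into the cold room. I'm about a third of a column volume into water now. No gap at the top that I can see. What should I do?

Keep going with water at a low flow, because this is most likely just viscosity. Cold 20% ethanol is roughly three times as viscous as room-temperature water, so hitting the limit at half your usual flow is expected, and most of the column still contains ethanol. Use about a quarter of your normal rate, around 0.1 to 0.2 mL/min for a 10/300, and leave the pressure alarm where it is. Pressure should fall steadily over the first column volume. Even in buffer, expect to run at about half the room-temperature flow.

If it hasn't fallen substantially after one to one and a half column volumes, bypass the column at the same flow. Pressure that stays high means a system blockage, so change the inline filter and check the tubing and flow restrictor. If the resistance is in the column, the lysate has probably fouled the top, with ethanol precipitating what was left behind.

In that case, wash slowly with one column volume of 0.5 M NaOH, in reverse if your column's manual allows it. Follow promptly with water and at least two column volumes of buffer, until the outlet pH matches. Replace the top filter if pressure remains high, and stop if a gap appears.

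If pressure settles normally, go straight into two column volumes of filtered, degassed, cold labeling buffer, overnight if necessary. Watch the UV for leftover lysate, and do the NaOH wash if the baseline won't settle. Spin your sample for ten minutes at top speed before loading.

Tomorrow's labeling needn't depend on this column. If you only need buffer exchange or small-molecule removal, a PD-10 or Zeba column will do it in under half an hour, with a second pass if you're removing something that competes with the labeling. If you need to remove aggregates or other proteins, ask to borrow another sizing column now.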